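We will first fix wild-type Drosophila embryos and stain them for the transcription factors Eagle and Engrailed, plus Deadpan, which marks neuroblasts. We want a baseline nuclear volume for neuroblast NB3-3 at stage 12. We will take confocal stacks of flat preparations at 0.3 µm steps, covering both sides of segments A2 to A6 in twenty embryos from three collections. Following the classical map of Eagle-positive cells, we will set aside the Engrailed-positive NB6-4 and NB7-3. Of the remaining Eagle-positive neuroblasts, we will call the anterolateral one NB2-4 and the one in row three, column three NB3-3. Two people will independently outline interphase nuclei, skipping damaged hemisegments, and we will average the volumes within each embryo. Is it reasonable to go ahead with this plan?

Everything depends on measuring the right cell, so we can begin with identity. Eagle marks four neuroblast lineages in each hemisegment, those of NB2-4, NB3-3, NB6-4 and NB7-3. Engrailed removes the two posterior ones, leaving a pair that differ in position, with NB2-4 lying further forward and to the side. Cells do shift as the germ band retracts during stage 12, but we are judging neighbours against each other, with the midline and Engrailed stripes as landmarks. Skipping damaged hemisegments removes the cases where those relationships are least trustworthy.

Daughter cells could confuse matters, because they can also carry Eagle. However, Deadpan is strong in neuroblasts and fades in their progeny, which are also markedly smaller and generally lie deeper. A daughter is unlikely to pass for its parent in a complete stack.

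Next we should ask whether the optics are adequate. Taking a nucleus about 5 µm across as an illustration, steps of 0.3 µm give roughly seventeen sections, which is ample for reconstructing its shape. Boundary placement matters more, since volume scales with the cube of the radius, and an error of 0.1 µm on a 2.5 µm radius changes it by about 12 percent. Two independent outlines will show how much that judgement varies. Any shared effect of fixation or axial blur belongs to a baseline defined for fixed, flat preparations and would carry over to samples handled alike.

Finally, nuclei grow through the cell cycle and may differ among segments. Restricting ourselves to interphase avoids nuclei without an intact envelope, and five segments on two sides give up to ten measurements per embryo. Averaging these makes the embryo the unit of replication. With twenty embryos from three collections, a 15 percent spread between embryos would give a standard error of roughly 3 to 4 percent.

We can be fairly confident that none of these concerns undermines the baseline, and it is reasonable to go ahead as planned.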